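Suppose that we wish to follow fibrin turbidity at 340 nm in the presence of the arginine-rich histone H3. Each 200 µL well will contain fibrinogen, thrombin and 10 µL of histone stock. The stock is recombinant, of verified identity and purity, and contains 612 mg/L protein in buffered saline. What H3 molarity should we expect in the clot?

The calculation turns a total protein mass into moles of a single species. Such conversions run high whenever other substances contribute to the total. For example, weight lost on heating overstates the polyamine coating on carbon nanotubes, probably because some of the tubes burn with it.

Among histones, the corresponding trap is the arginine-rich calf thymus fraction, type VIII-S. It consists largely of H4 and H2 variants, with little H3, so it must be checked lot by lot and reported by mass as mixed core histones.

That error requires other histones in the stock. Ours is a verified recombinant protein, and "arginine-rich" merely describes its amino acids, so the ordinary conversion holds. Twentyfold dilution gives 30.6 mg/L. Divide by the molecular mass, 15.3 kDa, and report 2.0 µM H3.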